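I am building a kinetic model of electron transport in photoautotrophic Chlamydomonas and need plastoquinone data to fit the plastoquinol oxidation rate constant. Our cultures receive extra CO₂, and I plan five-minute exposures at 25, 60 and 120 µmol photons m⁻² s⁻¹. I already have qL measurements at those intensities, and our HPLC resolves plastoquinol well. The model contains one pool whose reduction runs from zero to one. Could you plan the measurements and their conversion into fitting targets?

The usual conversion assigns zero to far-red light and one to brief saturating light, assuming that stored plastoquinone never responds. That can fail within your five minutes. Expect the bright reference to reduce about half the total, while moderate light may reduce two-thirds. Forcing such data between zero and one would distort your rate constant.

1. Collect 10–15 million cells on each glass-fiber filter, using replicate cultures. Illuminate them there, then grind in dry-ice-cold ethyl acetate with the treatment light still on.
2. For F_red, give 30 seconds of white light at 2,000 µmol m⁻² s⁻¹. Confirm it with 5 µM DBMIB added one minute earlier. Agreement supports saturation of the fast pool without limiting what longer exposures can do.
3. For F_ox, give ten minutes of light above 700 nm at 50 µmol m⁻² s⁻¹, and check it with 20 µM DCMU. Two hours of dark aeration or dark anoxia independently check the low and high references, respectively.
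4. Split every extract and reduce one aliquot with 5 mM NaBH₄. Calculate F as the untreated plastoquinol signal divided by the treated one.
5. Make F your primary result. Tabulate it with both references and each spectrum, intensity and duration.
6. Calculate 100 × (F − F_ox)/(F_red − F_ox), keeping everything above 100%. Propagate reference uncertainty, since you are dividing by only about 0.3. Do not equate this index with your model's thylakoid variable, even below 100%.
7. Where samples overshoot, measure F and total plastoquinone per cell over time. Rising F at a constant total is consistent with recruitment from stores, whereas a rising total points to synthesis.

Have the model predict F, including stored plastoquinone. Treat any exchange term as a hypothesis, because exchange has not been observed directly. Do not use qL to validate the extracts, as it can stay near one despite strong reduction. Repeat the calibration whenever the strain or growth conditions change.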